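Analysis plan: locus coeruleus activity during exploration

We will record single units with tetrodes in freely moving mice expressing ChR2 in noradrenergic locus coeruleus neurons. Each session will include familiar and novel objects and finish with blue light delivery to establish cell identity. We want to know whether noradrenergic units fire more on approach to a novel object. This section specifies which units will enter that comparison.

Light-evoked spikes occur once photocurrent has charged a cell to threshold, and smaller currents take longer. In rat locus coeruleus, in slices and under anaesthesia, some cells respond slowly enough to fail short-pulse criteria. We will allow for such cells in awake mice while treating long-pulse tagging as untested there.

We will verify specific expression by dopamine β-hydroxylase staining. Every unit will receive both 1 s and 5–100 ms pulses, and we will tabulate the shortest effective duration. Units with reliable, short-latency, low-jitter spikes will be classed as tagged. Those that exceed baseline only with longer pulses will be retained as candidates, since circuits, gap junctions or heating could also excite them. No unit will be called opsin-negative merely for failing to lock.

As results differ between laboratories, we will test long pulses in slices from these mice. Excitation limited to labelled cells will support the candidates' identity, while excitation of unlabelled neighbours will lead us to describe them only as light-responsive.

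The primary novelty comparison will use tagged units, and we will report the same comparison for candidates beside it.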